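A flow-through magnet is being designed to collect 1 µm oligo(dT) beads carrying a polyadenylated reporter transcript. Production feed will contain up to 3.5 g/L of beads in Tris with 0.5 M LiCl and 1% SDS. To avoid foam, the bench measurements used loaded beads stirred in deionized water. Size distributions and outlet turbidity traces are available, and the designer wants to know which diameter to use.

Design for single beads, and repeat the measurements in production buffer after probe sonication. The reason follows from how clusters form and move.

For number concentration n, early agglomeration follows dn/dt = −αkn²/2, where k describes collision frequency and α is the sticking probability. The characteristic time is 2/(αkn), so the most concentrated feed changes fastest and should be tested first.

Salt screening alone predicts the smallest α in water. Yet loaded beads can reach roughly 3–6 µm there within minutes under vigorous stirring, while staying near 1.1 µm in LiCl with SDS. RNA bridging and detergent stabilization are likely but unproven causes, which unloaded beads and SDS-free buffer would help distinguish.

Magnetic force scales with d³ and drag with d, so drift velocity scales with d². Tripling the diameter thus gives up to ninefold faster drift, less for porous clusters. Water tests can therefore overstate capture. Clustering also lowers turbidity at constant mass, distorting the traces.

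Consequently, size the feed immediately and every five minutes, confirm by microscopy, and sonicate again if it drifts.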